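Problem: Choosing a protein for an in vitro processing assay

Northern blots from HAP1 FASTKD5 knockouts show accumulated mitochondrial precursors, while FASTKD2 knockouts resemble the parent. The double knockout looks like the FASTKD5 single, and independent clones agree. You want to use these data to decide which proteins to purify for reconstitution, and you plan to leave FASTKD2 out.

Both reasons for dropping FASTKD2 come from HAP1, which may never have expressed it. In that case, the single knockout would resemble the parent and the double would add nothing, exactly as you see. Some laboratories do detect it in HAP1, so examine your stock before shortening the list.

Test the parent for every FASTK member by RT-PCR and immunoblot. Include expressing controls, such as 143B for FASTKD2, and probe both total lysate and enriched mitochondria with a mitochondrial loading control.

If FASTKD2 is missing, keep it as an untested candidate and record that your FASTKD5 clones lack both proteins. Repeat the knockouts in a line expressing both, or restore FASTKD2 in the parent and FASTKD5 knockout. A reduced knockout defect would support compensation and justify purifying it.

Either way, blot the clones for gains and losses among the family and processing factors. FASTKD3, MRPP1 and ELAC2 can fall when FASTKD5 goes, so the precursors may partly reflect their depletion. Check that rescue restores them, and consider affected proteins for your assay.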